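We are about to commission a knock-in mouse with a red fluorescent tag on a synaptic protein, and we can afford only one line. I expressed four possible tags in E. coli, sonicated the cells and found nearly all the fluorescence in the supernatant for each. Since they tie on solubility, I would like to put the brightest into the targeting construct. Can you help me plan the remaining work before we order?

Bright protein can be aggregated protein, and sonication can shift it into the supernatant, so your tie may be false. Before ordering, rock fresh, unsonicated cells for 15 minutes in B-PER, a gentle detergent, at 4 mL per gram. Spin above 20,000 × g for 10 minutes, equalize the fraction volumes, and rank tags by the proportion of background-corrected fluorescence extracted. This practical advice has not held in every lab, so test it against sonication on divided cultures, including an mEGFP control. Then confirm finalists by size-exclusion chromatography and mammalian test fusions.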